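Dear student,

A worm left hungry in the smell of butanone learns to dislike it, even with its AIA neurons selectively silenced. Yet when broader silencing blocks learning, sparing AIA brings it back. Other neurons probably compensate, though the selective silencing might just be incomplete.

Now think of a rice immune receptor given a new recognition domain. It stops responding to its old target but still pulls that protein down, since the rest of the receptor suffices for association. In either experiment, a surviving signal tempts us to think that our change did nothing.

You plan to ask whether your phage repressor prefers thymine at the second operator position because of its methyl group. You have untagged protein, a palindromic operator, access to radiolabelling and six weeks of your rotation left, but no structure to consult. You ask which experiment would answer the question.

You will want to subtract the methyl by using uracil, and see whether binding survives. But survival may be owed to something else. Your methyl stands where AIA or the recognition domain stood, and the rest of the interface might take up its load. You would then discard a correct hypothesis. Your backup differs in that it may arise only after the substitution, so you must inspect the complex itself.

On limited evidence, uracil can hide a recognised methyl, seemingly through such rearrangement. Order four 60-base-pair duplexes, with T:A, U:A, C:G and 5-methyl-C:G in one half-site, and measure every Kd. Footprint T, U and methyl-C with DNase I, free and saturated, using the untouched half-site to confirm occupancy. If cytosine weakens binding and methylating it restores binding with a normal footprint, your hypothesis has support even if uracil does nothing.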